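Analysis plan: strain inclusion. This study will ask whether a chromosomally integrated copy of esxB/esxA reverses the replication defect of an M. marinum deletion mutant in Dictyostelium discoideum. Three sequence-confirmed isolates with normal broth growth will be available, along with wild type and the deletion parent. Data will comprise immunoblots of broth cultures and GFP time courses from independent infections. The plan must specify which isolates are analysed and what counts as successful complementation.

Immunoblots sample protein made in broth, whereas the time courses follow growth inside amoebae. An integrated complement can lack detectable EsxA on a blot that detects wild type and still grow about normally in this host, for reasons that remain unsettled. Excluding bandless isolates could therefore remove real rescue.

All three isolates will be tested alongside both reference strains, with similar starting loads and extracellular bacteria washed off and suppressed. Expression will be tabulated separately. An isolate will count as complementing growth if its fluorescence fold change reproducibly exceeds the parent's and approaches wild type's.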